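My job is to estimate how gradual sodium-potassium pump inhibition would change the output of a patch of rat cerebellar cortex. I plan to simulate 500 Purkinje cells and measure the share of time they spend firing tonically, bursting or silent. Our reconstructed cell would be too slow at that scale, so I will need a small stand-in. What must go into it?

Above all, I need a long, thin, active compartment between the soma and the collapsed dendrites, along with a fresh fit of extracellular potassium accumulation. Collapse shortens the tree, and with three dendritic compartments the tonic phase disappears. My baseline would be wrong before I touched a pump. Extra dendritic load won't save it, and plain collapse would need around 40 compartments.

I'll keep the soma and merge the branches into three cylinders in series, taking √(Σrᵢ²) for each radius and Σ(lᵢrᵢ)/Σrᵢ for each length. Our axial resistivity is 250 Ω·cm, so the coupler can start at 400 µm long and 3 µm wide. It gets the dendrites' active and passive properties. It and the adjoining cylinder take smooth-dendrite capacitance, and the outer two take the spiny value.

Next I need C, the original dendritic area over the reduced area with the coupler counted. Dendritic capacitance, calcium shell depth and the densities of channels, pumps and exchangers all get multiplied by C. I'll have the script recalculate it whenever a dimension changes.

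Then I tune the length against all three modes of the full cell. Absent tonic firing means I go longer. Absent bursting doesn't tell me the direction, since neocortical pyramidal models can stop bursting with either too little or too much dendritic length, so there I search both ways.

Potassium accumulation gets its own fit. I'll try its rate coefficient divided by C, then adjust until the tonic phase lasts as long as the original's. After that I'll apply the same pump block to both models and confirm that they respond alike, because my whole prediction rests on that response.

I can expect qualitative agreement and roughly a fiftyfold speedup. The shape isn't anatomical, so I'll compare synaptic responses too, and then build the patch from the five-compartment cell.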